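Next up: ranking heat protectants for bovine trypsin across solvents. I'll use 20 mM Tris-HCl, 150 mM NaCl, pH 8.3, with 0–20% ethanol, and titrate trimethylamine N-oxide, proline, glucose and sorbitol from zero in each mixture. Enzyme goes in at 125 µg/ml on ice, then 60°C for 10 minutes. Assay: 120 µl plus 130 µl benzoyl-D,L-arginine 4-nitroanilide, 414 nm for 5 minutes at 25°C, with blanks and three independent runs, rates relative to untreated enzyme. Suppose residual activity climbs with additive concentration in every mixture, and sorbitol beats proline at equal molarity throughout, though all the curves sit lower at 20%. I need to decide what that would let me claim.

The absorbance slope measures nitroaniline release by trypsin that is active after cooling. It therefore reflects both how much enzyme survived and how well that enzyme works in the assay mixture.

The second factor matters because 120 µl in 250 µl carries over 48% of each additive and up to 9.6% ethanol. Blanks do not correct for effects on catalysis. With no protection at all, an additive that stimulated the surviving enzyme could still give a rising curve. However, such effects are likely to be modest, roughly tens of percent, whereas ten minutes at 60°C without added calcium should destroy much of the trypsin, leaving room for severalfold rescue. Stimulation by all four additives is also a less likely explanation than their familiar protective action. Carry-over could nevertheless affect a narrow gap between sorbitol and proline, or explain part of the drop at 20% ethanol. Dividing by unheated enzyme in each matching mixture removes this ambiguity.

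The other concern is what the enzyme is being protected from. At pH 8.3, warm trypsin digests itself, particularly once some molecules begin to unfold. An additive could preserve activity by stabilising the fold, slowing autolysis, limiting aggregation or helping refolding. Autolysis is probably substantial here, but preventing it still counts as protection, so this restricts the mechanistic claim without undoing the practical ranking.

The results would support the claim that all four additives preserve trypsin activity through this heat treatment in a concentration-dependent way across 0–20% ethanol, with sorbitol more effective than proline per mole. The lower curves at 20% probably reflect greater inactivation, although quantifying that requires the matched unheated rates, and they do not by themselves show that the additives protect less effectively there. The claim should concern retained activity under these conditions, since neither melting temperature nor folding stability has been measured.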